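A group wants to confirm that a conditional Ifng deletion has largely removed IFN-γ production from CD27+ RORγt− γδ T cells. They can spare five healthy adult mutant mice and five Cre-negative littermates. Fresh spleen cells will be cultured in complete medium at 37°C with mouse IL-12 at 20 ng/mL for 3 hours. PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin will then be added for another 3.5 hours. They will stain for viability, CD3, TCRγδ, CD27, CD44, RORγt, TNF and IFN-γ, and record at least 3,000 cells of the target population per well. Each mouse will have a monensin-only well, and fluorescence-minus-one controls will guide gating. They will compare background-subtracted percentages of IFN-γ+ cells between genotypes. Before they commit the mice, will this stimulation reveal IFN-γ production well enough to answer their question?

A loss of IFN-γ can be seen only if the Cre-negative cells make plenty of it. In healthy adult mice, splenic CD27+ RORγt− γδ T cells are the subset already biased toward this cytokine, and a substantial fraction, especially those high in CD44, produce it within hours without prior immunization. PMA and ionomycin bypass the receptor, so no antigen is needed, and both doses are in the usual effective range.

The timing also suits the purpose. Three hours of IL-12 alone would probably induce little, but here it precedes a strong stimulus and should, if anything, add to the response. Any cytokine secreted before monensin arrives is lost, yet the main burst comes during the following 3.5 hours, when export is blocked. That is long enough for poised cells to accumulate detectable protein and short enough to limit toxicity. Even if IL-12 contributed nothing, the comparison should work.

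Stimulation can lower surface CD3 and TCR, which could blur the gate, but over this interval the cells generally remain identifiable, and both genotypes receive the same treatment. A more misleading outcome would be mutant cells that lack IFN-γ because they are dying, unresponsive or less mature. The panel already addresses these possibilities through the viability dye, TNF and CD44. Monensin retains TNF less efficiently than brefeldin A does, but TNF serves here only as a comparative check on activation.

Counting is unlikely to limit the answer. If, for illustration, 20% of control cells responded, 3,000 events would contain 600 positives, with a sampling error below one percentage point. A fall to a few percent would stand well clear of ordinary variation among five mice per group, with the monensin-only wells and gating controls defining the background. Such a strong stimulus also makes this a demanding test, since responsive cells that escaped deletion should reveal themselves.

The stimulation is very likely to show whether production has been largely removed. The group should commit the mice and proceed without changes.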